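An enzymologist naturally assumes that phosphate buffer just holds the pH. With KPC-2, an enzyme that destroys antibiotics, it also competes with the substrate, making the enzyme look less efficient than it is. Even a feeble interaction counts when the molecule responsible is enormously abundant. Keep that in mind for this design problem.

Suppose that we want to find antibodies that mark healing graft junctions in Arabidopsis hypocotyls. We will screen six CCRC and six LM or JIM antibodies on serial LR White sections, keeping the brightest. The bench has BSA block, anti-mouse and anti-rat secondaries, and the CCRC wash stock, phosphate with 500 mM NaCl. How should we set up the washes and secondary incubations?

Using that stock for everything would seem fair. But its salt, like the enzymologist's phosphate, vastly outnumbers the binding partners, and they need not tolerate it equally. LM and JIM antibodies can label inconsistently in it. This rests on practical observation, and weakened binding is only the probable explanation. Our screen could reject the best marker simply because it dislikes the buffer.

We needn't abandon phosphate, as the enzymologist does. Prepare two batches of 10 mM potassium phosphate at pH 7.2. Give CCRC slides 500 mM NaCl, and give LM and JIM slides 100 mM for every wash. Dilute the anti-rat secondary at 100 mM too, because the bound primary soaks in that solution throughout the incubation. Include no-primary controls, and never reject a rat antibody on faint labelling seen only in high salt.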